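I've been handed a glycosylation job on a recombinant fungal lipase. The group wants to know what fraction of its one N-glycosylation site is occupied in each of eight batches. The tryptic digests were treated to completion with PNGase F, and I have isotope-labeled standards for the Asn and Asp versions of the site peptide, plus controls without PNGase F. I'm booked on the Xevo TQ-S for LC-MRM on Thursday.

Normally I would match heat and gas to the LC flow and tune the cone for signal, which has a weakness with intact glycopeptides: sugars can fall off during spraying and drying while a cone ramp looks flat. Measuring those would mean optimizing temperature, gas and capillary voltage together against sialic acid loss.

But PNGase F has already removed these glycans. Occupancy is now recorded as Asp in place of Asn, and neither target peptide has any sugar to lose. Ordinary tuning is right.

I'll use our usual desolvation settings, then optimize cone voltage and collision energy on the standards. The two peptides differ by only about 1 Da, so I need them chromatographically resolved to keep the Asn isotope signal out of the Asp peak. I'll quantify each against its labeled standard and calculate occupancy as Asp/(Asp + Asn). Any Asp peptide in the untreated controls represents background deamidation, so I'll subtract that amount from the numerator while leaving the total unchanged. Then I can compare batches.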